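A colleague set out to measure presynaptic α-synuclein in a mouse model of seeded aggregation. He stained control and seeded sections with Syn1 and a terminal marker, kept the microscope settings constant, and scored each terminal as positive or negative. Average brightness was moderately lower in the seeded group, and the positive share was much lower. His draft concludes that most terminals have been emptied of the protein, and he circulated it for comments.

The depletion may well be real, but these images cannot show that terminals are empty. Syn1 attaches to residues 91–99 at the margin of the fibril core, where aggregation may block access. His count is especially vulnerable, because a little extra dimming can tip a large share of terminals under the threshold. Filtering out pSer129-positive terminals would not settle the matter.

The essential revision is to confirm the result at a distant epitope.

1. Add a C-terminal antibody, for example Syn9027 against residues 130–140. Verify both antibodies on knockout tissue where available.
2. Take two adjacent series from all animals, and stain each for the terminal marker and one antibody. This prevents cross-detection of primaries raised in the same host.
3. Demonstrate pathology with pSer129 on a third series, where it cannot obstruct the C-terminal antibody.
4. Identify terminals from the marker channel only. Measure their α-synuclein intensity above background, and count their density in case terminals themselves have disappeared.
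5. Derive a threshold for each antibody from its own negative control, and use it for both groups.
6. Reduce the data to animal means. Give each antibody's positive fraction and its percent intensity loss, 100 × (1 − seeded mean / control mean).
7. Repeat the counts at higher and lower thresholds. If the antibodies label different fractions of control terminals, suspect unequal sensitivity.

The new draft should lead with both intensity estimates. A fall in both supports depletion, while any loss peculiar to Syn1 should be described as possible masking.

That wording needs to stay cautious, because masking has little direct support and affinity could also produce a gap. No borrowed correction factor can replace the second stain. He should also acknowledge that truncation can remove C-terminal epitopes, and that a claim about soluble protein would require biochemical fractionation.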